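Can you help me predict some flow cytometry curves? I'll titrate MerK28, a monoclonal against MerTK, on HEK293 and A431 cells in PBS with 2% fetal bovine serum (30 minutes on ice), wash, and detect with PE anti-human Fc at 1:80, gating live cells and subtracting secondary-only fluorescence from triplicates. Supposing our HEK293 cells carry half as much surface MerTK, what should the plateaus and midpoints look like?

PE fluorescence tracks bound antibody, so the plateau reflects the number of accessible receptors, while the midpoint reflects apparent affinity. Secondary-only subtraction would not remove nonspecific sticking by MerK28 itself. However, with serum present and a wash, such weak binding is usually small across the range where a monoclonal saturates, adding at most a slight upward drift at the highest doses.

Expect two sigmoidal curves against log concentration, with HEK293 levelling off at about half the corrected A431 fluorescence. The midpoints should be about the same, because both lines present the same epitope and antibody will normally be in excess. Normalised to their own plateaus, the curves should nearly overlap.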